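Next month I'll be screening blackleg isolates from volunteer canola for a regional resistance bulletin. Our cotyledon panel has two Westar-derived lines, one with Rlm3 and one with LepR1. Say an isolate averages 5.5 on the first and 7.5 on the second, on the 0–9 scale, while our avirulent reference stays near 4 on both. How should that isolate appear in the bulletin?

Each score arises from both the gene's recognition of the isolate and the strength of response that the plant's background allows. In Westar-derived lines, avirulent isolates score about 4–6 against Rlm3 and sometimes 7 or more against LepR1. Your 5.5 thus fits avirulence, and a cut-off of 6 could misclassify the 7.5. Because the weakening varies among isolates, your reference doesn't settle it.

Mark LepR1 as undetermined. Verify homozygous Topas-LepR1 seed with several known avirulent isolates and a virulent one. Then inoculate it beside your present line and the susceptible parent, Topas DH16516, and score at 14 days.

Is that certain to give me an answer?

No. Topas separates isolates more clearly, at roughly 2–5 for avirulent ones and generally above 8 for virulent ones, but an intermediate score remains unresolved. A parent that doesn't exceed 8 means repeating with fresh inoculum.

Once the parent passes, publish the isolate as avirulent if Topas-LepR1 resists, and as virulent only if that line is fully diseased.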